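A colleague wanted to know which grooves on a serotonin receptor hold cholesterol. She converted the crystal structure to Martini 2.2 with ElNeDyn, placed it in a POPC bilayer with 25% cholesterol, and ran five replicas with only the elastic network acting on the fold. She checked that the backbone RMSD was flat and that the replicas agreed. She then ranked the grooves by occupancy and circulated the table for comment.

The ranking needs one more check. The network ties backbone beads together, so a bulky side chain that belongs against the core can swing into the bilayer and reshape a groove. Backbone RMSD will miss this, and all five replicas can share it.

She should map the crystal structure to beads and, for each bulky residue in or beside a groove, measure the distance x from its outermost bead to a core backbone bead. Plotting x through her runs will reveal residues that leave that value and stay in the lipid.

If experimental structures and atomistic runs consistently keep such a residue inward, she should add V = ½k(x − x₀)². Here x₀ is the reference distance, and k starts at RT/σ², with σ the atomistic standard deviation. She should restart from the correct orientation, retain the restraint throughout production, confirm x, and report both sets of occupancies.

Stable or naturally mobile residues should stay free. The evidence for this artifact comes from one position in one transporter family, so her plots may well vindicate the table.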